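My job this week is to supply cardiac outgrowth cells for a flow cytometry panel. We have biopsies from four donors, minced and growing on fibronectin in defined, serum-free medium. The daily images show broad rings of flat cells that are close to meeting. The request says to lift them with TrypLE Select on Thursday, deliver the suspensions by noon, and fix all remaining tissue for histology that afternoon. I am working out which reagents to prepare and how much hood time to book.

Fibronectin, defined medium and TrypLE together make me pause. That combination can cause trouble when explants are expected to repopulate the same dish. The enzyme seems to take the coating away along with the cells, and without serum the surface may stay too slippery for new outgrowth. The remedy there is half an hour under 10 µg/mL fibronectin before refeeding.

Does anything have to grow on this plastic after Thursday? It does not, because all the tissue goes into fixative that day. Every cell I need has already migrated over the original coating, and the condition of the dish afterward cannot affect my yield. An ordinary harvest is the right plan.

I need saline without calcium or magnesium, 1× TrypLE Select, medium for dilution, staining buffer and fixative. I will wash each dish, digest at 37°C for up to seven or eight minutes, and collect as soon as the cells release. After a viability count, the suspensions go to cytometry and the fragments go to histology. My normal hood booking will cover it.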